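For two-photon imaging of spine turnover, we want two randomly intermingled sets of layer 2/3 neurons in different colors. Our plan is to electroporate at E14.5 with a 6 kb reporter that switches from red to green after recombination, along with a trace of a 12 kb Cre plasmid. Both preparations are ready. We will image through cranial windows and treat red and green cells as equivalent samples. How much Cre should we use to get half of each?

Move Cre into a plasmid of about 6 kb first, because an even split will not make your present groups equivalent. Longer DNA appears to stay close to the ventricular surface, entering progenitors of later-born neurons. Your shorter reporter also reaches older, departing cells. Green neurons will therefore tend to lie nearer the pia, and red ones will be older and deeper on average, although dilution of scarce Cre would predict the reverse.

1. Check the length-matched preparations uncut on a gel for similar supercoiling, and keep them cold.
2. Start with 2 µg/µL reporter and 15–25 ng/µL Cre.
3. Titrate each Cre stock toward equal color counts, comparing doses between hemispheres. Around 150 ng/µL can abolish red and dim green.
4. In pilot stacks, measure soma depth below the pia and compare colors within each mouse. Confirm this in sections, because the colors attenuate differently with imaging depth.

The mechanism is inferred from limited expression data, so let that pilot decide whether the groups are comparable. Keep the 12 kb construct for occasions when you want staggered cohorts.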